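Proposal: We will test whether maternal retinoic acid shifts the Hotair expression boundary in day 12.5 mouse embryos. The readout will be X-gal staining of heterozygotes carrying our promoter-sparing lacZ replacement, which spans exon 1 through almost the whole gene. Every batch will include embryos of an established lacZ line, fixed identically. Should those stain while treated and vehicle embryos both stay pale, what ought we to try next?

Review: Most readers would blame overfixation or bad substrate, but staining in the identically handled line would answer that. I would look instead at the use of a near-total deletion as an expression sensor. The sequences that govern a gene need not all lie upstream of it, so clearing out its body can leave an inserted reporter silent behind a perfectly good promoter.

For Hotair, that explanation remains a conjecture, but the failure itself is known. The near-complete replacement from exon 1 does not report, whereas a short replacement from exon 2 marks the tail bud and genital tubercle just as the RNA does. Both transform the tail vertebrae in homozygotes, so a phenotype offers no reassurance. Pale embryos are thus the expected result in your vehicle group. Trying more doses would consume litters without giving you a baseline boundary to compare against.

The next step should be in situ hybridization on untreated, stage-matched wild types, and I would do it before dosing any animals. In parallel, stain about five untreated heterozygotes for up to 24 hours with your controls. If the RNA is present and they are blank, measure the boundary by in situ hybridization, or move to the exon 2 allele, which retains the first exon and intron. Try other ages only if the RNA is also missing. Reserve the large deletion for asking what happens when Hotair is lost.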